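Washing selects for whatever lets go slowly, regardless of its importance. When a myosin motor is captured on beads and rinsed to identify its partners, only the tightest binder may remain. Calmodulin can be missed although it fills most sites on the working motor, probably because it detaches during the rinses. One component's survival thus says little about another's.

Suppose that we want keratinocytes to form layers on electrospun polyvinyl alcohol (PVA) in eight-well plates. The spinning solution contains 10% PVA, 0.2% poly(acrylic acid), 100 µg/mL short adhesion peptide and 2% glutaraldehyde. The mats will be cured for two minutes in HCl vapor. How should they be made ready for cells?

The acid has to go, but rinsing would act on two components held with unequal strength. The cured polymer, like the tight binder, stays. The blended peptide, like calmodulin, goes missing. A mat placed first in water or medium looks intact but holds cells no better than plain PVA, so the peptide seems inactive.

Calmodulin can be added back to the motor, but loading more peptide does not rescue the mat. The remedy is empirical, and its mechanism unknown: make the first soak 1 M NaOH, which retains the peptide with no separate coupling. Keep cured mats dry, then immerse them directly in this corrosive solution for 12 hours at room temperature. Treat peptide-free controls likewise, since alkali itself can alter adhesion. Only then wash with medium, repeating until its pH stays at that of fresh medium.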